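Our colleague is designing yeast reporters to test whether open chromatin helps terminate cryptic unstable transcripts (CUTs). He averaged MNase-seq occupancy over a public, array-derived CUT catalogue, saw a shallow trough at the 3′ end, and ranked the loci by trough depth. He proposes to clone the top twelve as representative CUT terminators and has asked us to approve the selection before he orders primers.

Averaging a catalogue as published is routine, but it assumes that every entry belongs. Stable transcripts have 3′ nucleosome depletion, so a minority mislabelled as CUTs could account for his trough. Ranking by depth would then favour exactly those loci, and the reporters would test the wrong kind of terminator.

Before ordering, he should verify accumulation in rrp6Δ using replicated, strand-specific RNA-seq for his strain and growth conditions. After normalising per ten million mapped reads and averaging replicates, he should calculate (mutant + 1)/(wild type + 1) along each locus. Sustained values of about two or above confirm it, provided the conclusions tolerate nearby thresholds. Good coverage without an increase argues against a locus, and sparse coverage leaves it open.

He should then redraw the profile for the full, confirmed and unconfirmed sets. If the trough lies mostly in unconfirmed loci, it gives no basis for the reporter design. If confirmed loci retain it, he should examine adjacent genes and MNase bias. Either way, the twelve should be confirmed CUTs with independently mapped ends, chosen to reflect that group's profile.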